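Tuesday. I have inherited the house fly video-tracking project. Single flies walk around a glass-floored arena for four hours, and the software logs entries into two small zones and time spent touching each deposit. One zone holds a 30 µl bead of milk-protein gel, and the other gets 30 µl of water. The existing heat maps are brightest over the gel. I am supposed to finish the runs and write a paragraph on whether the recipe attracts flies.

What would the heat map look like if the bead contained no food? Possibly much the same. The gel is the only lasting, moist lump on that floor, and flies may investigate and linger on such a thing anyway. Water spreads and dries, so it cannot separate that response from interest in the recipe. Trimming the tracks to the period before drying may not rescue the comparison, since gel can outdraw water that is still there.

I need a bead of plain agar opposite the bait. I'll try 1.5% in water with no additives, dispense 30 µl, and check without flies that it resembles the bait in size and stays raised for four hours. Separate arenas will get agar opposite water, to measure the blank's own pull. I don't know how large that is in house flies.

I'll randomise zones, provide drinking water elsewhere, and compare entries within each fly, with contact time analysed separately. Each pairing gets its own ratio and confidence interval, because interest in agar depends on its neighbour. My paragraph can credit the recipe only if it beats agar directly.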